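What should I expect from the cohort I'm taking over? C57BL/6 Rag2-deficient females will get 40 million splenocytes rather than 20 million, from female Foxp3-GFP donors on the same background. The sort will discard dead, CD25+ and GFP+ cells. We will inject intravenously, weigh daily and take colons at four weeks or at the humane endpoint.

A reaction to mismatched tissue isn't a concern, with strain and sex matched.

Twice as much of a mixed graft does raise another possibility, since sheer numbers can let regulation recover despite identical ratios. After CD25 depletion alone, 40 million splenocytes can protect mice that 20 million would kill. That takes a large conventional CD4 pool, B cells and surviving CD25−Foxp3+ cells acting jointly.

I'll have the first two. But GFP marks Foxp3+ cells whether or not they display CD25, so our sort removes the third, and protection goes with it.

I therefore expect weight loss and severe colitis, and have no reason to lower the dose to secure disease. Such grafts can kill before four weeks, so some mice may reach the humane endpoint early. I'll proceed with the daily weighing and collection as planned.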